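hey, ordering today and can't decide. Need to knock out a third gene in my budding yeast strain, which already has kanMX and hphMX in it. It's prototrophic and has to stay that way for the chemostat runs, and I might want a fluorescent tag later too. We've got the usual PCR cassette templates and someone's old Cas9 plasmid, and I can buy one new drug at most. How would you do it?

Order nourseothricin (clonNAT) and delete the gene with natMX. It works alongside G418 and hygromycin and leaves the strain prototrophic.

Amplify the cassette with 45 to 60 bases of flanking homology, transform about 1 µg by lithium acetate, and recover in YPD for 3 to 4 hours before plating on YPD with 100 µg/mL nourseothricin. MX cassettes share their promoter and terminator, so the new one can replace an old one. Check that colonies resist all three drugs, then confirm both junctions and loss of the ORF by PCR.

Look at the Cas9 plasmid's map before ordering oligos:

- If it carries nourseothricin resistance, I'd go markerless instead, using a guide and a repair fragment joining the gene's flanks. Lose the plasmid on plain YPD and you can reuse it for the tag.
- If it uses URA3, LEU2, kanMX or hphMX, you can't select it in this strain. Swapping in natMX is worthwhile if the tag is likely, but do that instead of putting natMX in the genome.

If you do use natMX for the deletion, you can still tag later with amdSYM, selected on acetamide as the sole nitrogen source, though you'd need that template.

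Freeze two or three independent clones and check their growth in your chemostat medium before a long run.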